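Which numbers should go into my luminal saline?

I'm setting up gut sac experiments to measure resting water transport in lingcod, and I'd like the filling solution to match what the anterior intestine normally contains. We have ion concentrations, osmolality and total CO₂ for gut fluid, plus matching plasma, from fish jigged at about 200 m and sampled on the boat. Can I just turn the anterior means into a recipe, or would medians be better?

Either could give you a saline with too much NaCl, too little Mg²⁺ and too high an osmolality. Your sacs would then work against an artificial osmotic gradient, distorting the transport rates. Minutes of being pulled upward can apparently push seawater into the anterior intestine, even in fish like lingcod that have no swim bladder.

Look at your paired osmolalities. They should be close at rest, so suspect seawater if anterior fluid is around 100 mOsm/kg above plasma, with high Na⁺ and low Mg²⁺.

Base the recipe on recovered animals. Move fresh captures straight to aerated seawater at their bottom temperature and keep them quiet for about nine days to seven weeks. Nobody knows the minimum, so stagger sampling until the values stop changing. After at least four days without food or handling, bleed, euthanise and collect fluid by segment, removing solids as for the boat samples.

Keep the boat ions as a comparison showing the post-capture state. Your total CO₂ values are probably usable. Mention in your methods that surface holding cannot exclude a true pressure effect.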